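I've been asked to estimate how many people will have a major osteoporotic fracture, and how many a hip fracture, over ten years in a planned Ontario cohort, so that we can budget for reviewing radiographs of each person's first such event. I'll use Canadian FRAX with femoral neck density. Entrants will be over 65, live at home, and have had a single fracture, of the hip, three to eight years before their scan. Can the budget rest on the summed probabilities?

My forecast will inherit whatever the prior-fracture box lumps together. Combining unlike cases can erase a strong signal, as when a neuron's spikes at opposite phases of a rhythm cancel in an average.

That would shrink my budget if these people carried more risk than their "yes" conveys. Some old histories do. Major osteoporotic probability needs a factor of 1.3 after a clinical vertebral fracture or multiple fractures, and hip probability needs 1.7 after multiple fractures.

A broken hip sounds as though it belongs on that list. However, this model is known to need no correction for a lone hip fracture over two years old, possibly because age and density already capture survivors' risk. That describes every entrant. I'll enter "yes", sum the unadjusted probabilities for each outcome, and budget from the expected numbers of people who fracture.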